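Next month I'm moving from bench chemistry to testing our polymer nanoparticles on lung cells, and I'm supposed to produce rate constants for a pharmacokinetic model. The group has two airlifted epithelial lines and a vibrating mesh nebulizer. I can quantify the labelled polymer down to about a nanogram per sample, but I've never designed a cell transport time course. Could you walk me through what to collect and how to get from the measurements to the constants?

Measure the polymer in apical wash, cells and basal medium over time, then fit a three-compartment model.

1. Check that the label stays attached and that particles cross cell-free inserts. Use 1 or 3 µm pores if your cells still form a tight barrier on them.

2. Fix the time since airlift, and at exposure pipette the surface liquid off unrinsed spares. Depth in µm is 10 × volume (µL) / area (cm²). Below about 10 µm, record an upper bound. Add the nebulized depth.

3. Nebulize a nontoxic dose of about 1 µg per insert, making 0.1% transport just measurable. Rinse the undersides, move inserts to clean wells, and harvest some immediately to establish the dose.

4. Harvest three inserts per line at 0.5, 1, 2, 4, 8 and 24 hours, collecting all three fractions. Check barrier resistance on parallel inserts, and aim for over 80% recovery. After a pilot, do three independent runs.

5. Fit the apical (A), cell (C) and basal (B) amounts simultaneously in R or Python, using dA/dt = −k1·A, dC/dt = k1·A − k2·C and dB/dt = k2·C. Weight the data so that the small basal values count. Add a return rate only if the fit clearly needs it.

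6. Report k1 and k2 per hour with confidence intervals, and repeat at a threefold different dose in both lines to check first-order behaviour. Report depth too, since deeper liquid dilutes particles and lengthens their path, which may lower k1. If depths differ, match them and retest before attributing a gap to the cells.

If cell levels are too low to fit, report one overall transfer constant, the initial basal appearance rate divided by dose. Ask the modeller now which form they need, as that could save many inserts.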